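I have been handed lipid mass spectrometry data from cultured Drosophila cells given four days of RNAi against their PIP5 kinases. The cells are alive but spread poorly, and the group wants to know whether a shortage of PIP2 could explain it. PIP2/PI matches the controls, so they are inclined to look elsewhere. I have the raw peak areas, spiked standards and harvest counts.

I should establish whether PI held steady before letting anyone dismiss PIP2. Prolonged PIP5K depletion can lower PI in viable cells. The evidence is narrow and may not extend to flies, so these cultures need their own check.

PIP2 per cell changes by the fold change in PIP2/PI multiplied by the fold change in PI per cell. If PI dropped by a quarter, this flat ratio would mean that a quarter of the PIP2 went too.

I will divide PI by its spiked standard alone, compare equally seeded cultures within each experiment, and use the counts to separate fewer cells from less PI in each. The ratio stays only if the confidence interval excludes a shift that would change our answer.

Otherwise I will express PIP2 against its standard and cell number. That may be too noisy to resolve a modest loss, in which case I will write "undetermined". The next experiment would be a 30-minute inhibitor titration, provided the compounds inhibit the fly enzymes, with PI checked again.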